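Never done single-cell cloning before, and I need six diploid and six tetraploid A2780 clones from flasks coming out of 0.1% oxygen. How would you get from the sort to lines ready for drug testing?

Sort single cells into 96-well plates, grow many more clones than you need, and assign ploidy only after expansion. Allow eight to ten weeks.

- Give the flasks 24 to 48 hours in normal oxygen, then stain with Hoechst 33342 (about 5 µg/mL, 30 minutes, 37°C) and a viability dye.
- Exclude doublets and collect 2N cells for diploids and cells above 4N for tetraploids, since the 4N peak includes diploid G2 cells. Sort a never-hypoxic flask alongside.
- Use a 100 µm nozzle and wells holding 150 µL of half fresh, half filtered conditioned medium with 20% serum. Start with two diploid and six to eight tetraploid plates, as tetraploids clone poorly.
- Mark wells with one cell the next day, feed weekly, and expand after two to three weeks through 24-well and 6-well plates.
- Screen 15 to 20 diploid candidates and around 30 tetraploid ones by DNA flow against never-hypoxic parental cells. Confirm keepers with chromosome counts, test for mycoplasma and freeze five vials each.

Recheck ploidy every few passages and with each drug experiment, because tetraploids can lose chromosomes and post-hypoxia diploids may double several passages later, even in normal oxygen. A2780 may not drift this way, but bank spare diploid clones in case. Test in standard medium within five passages of thawing, correct for growth rate, and use a few passage-matched, never-hypoxic diploid clones as your reference, since drifting diploids could hide a real difference.

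If single cells won't survive sorting, sort in bulk, recover for a week and dilute to 0.5 cells per well. Keep plates for four weeks, as the slow colonies may be your tetraploids.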